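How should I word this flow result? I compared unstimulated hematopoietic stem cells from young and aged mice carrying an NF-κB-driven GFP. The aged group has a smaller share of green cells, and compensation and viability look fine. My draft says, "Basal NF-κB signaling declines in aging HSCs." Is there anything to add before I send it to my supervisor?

**Best answer:** Keep that sentence only if the cells' own pathway markers also decline. You counted cells that were both bright enough to detect and still recognizable as HSCs. Faint, persistent signaling may fail the first condition, and strong signaling that drives differentiation may fail the second. Fewer green HSCs can therefore accompany more activity.

Assay freshly isolated HSCs for Il6 transcript and surface TLR4 and IL-6R, and pool LSK cells for p65 Ser536 phosphorylation.

Then work out what your reporter means. Can it still switch on? Compare untreated LSK aliquots with ones given eight hours of LPS (200 ng/ml) and Pam3CSK4 (1 µg/ml). Is the drop confined to HSCs? Check CD34+ LSK progenitors from the same animals. Do green HSCs run out sooner? Seed 500 green and 500 nongreen HSCs separately in methylcellulose, replate 5,000 cells twelve days later, and compare secondary colonies at both ages.

Higher endogenous activity with three yeses, especially a worse replating penalty with age, favors departure of activated cells. The evidence comes from a single reporter line, so check yours.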